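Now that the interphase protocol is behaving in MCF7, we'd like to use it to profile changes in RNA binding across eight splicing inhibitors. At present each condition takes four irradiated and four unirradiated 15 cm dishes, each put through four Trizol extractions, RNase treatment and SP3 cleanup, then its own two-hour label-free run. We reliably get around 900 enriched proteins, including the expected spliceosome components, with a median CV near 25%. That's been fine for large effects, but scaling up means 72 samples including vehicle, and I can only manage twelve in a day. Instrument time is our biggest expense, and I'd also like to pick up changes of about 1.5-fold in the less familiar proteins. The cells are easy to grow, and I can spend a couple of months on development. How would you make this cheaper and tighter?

I'd drop most of the unirradiated samples and move to TMT, after checking which proteins you recover mostly bound. Free protein carryover rises with UV, so it can look enriched and mask a 1.5-fold change.

- Mix irradiated SILAC-heavy and unirradiated light cells equally before extraction, in triplicate, so they share carryover. Bound over free is (heavy − light)/(2 × light). Focus on proteins above 3.
- Keep four irradiated replicates of nine conditions, filling two 18-plexes with two complete replicates each. Eight fractions per plex takes 32 instrument hours instead of 144.
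- Process one complete replicate per day in random order, so that day effects can be modeled.
- Test 10 cm dishes and three extractions, as 10 to 25 µg of peptide per channel is plenty. LiCl/isopropanol precipitation (LEAP-RBP) before RNase reduces free protein.
- Treat briefly, around one to two hours, and measure matched inputs to separate binding from abundance. Budget extra runs for these.

First, split one lysate six ways to locate the noise. If extraction dominates, mix a common SILAC-heavy, irradiated reference into each sample before Trizol and use that instead of TMT, since it corrects for interphase losses. If labels cost too much, try 45 to 60 minute DIA runs.

Aim for a CV of 15% or less. With four replicates, that gives reasonable power for 1.5-fold changes using limma, whereas 25% will miss many after multiple-testing correction. Pilot vehicle against one strong inhibitor before committing to all eight. Confirm unfamiliar hits by blotting with and without RNase, which should strengthen a binder's normal-sized band.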